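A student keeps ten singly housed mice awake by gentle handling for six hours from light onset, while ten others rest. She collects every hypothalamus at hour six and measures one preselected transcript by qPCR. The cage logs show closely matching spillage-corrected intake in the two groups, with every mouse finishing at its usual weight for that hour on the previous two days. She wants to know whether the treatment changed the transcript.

**1. When would this experiment need additional feeding controls?**

It would need them if staying awake also altered feeding or energy balance, both of which the hypothalamus senses. Mice can lose around 5% of their weight during such a morning even with chow available. Pair-feeding alone would then be inadequate, and she would add a fasted group allowed to sleep, or supplement deprived mice and give sleeping controls the same diet. If the deprived mice ate extra, she would match intake or withhold food from both groups, while still watching for weight loss. These responses are inconsistent across laboratories, so each experimenter should check their own animals.

**2. Does she need those controls here?**

She does not. Equal intake alone would have left the question open, because a mouse can eat the normal amount and still fall short. Her logs also show that each animal finished at its own normal weight for that time of day, which accounts for the daily weight rhythm. With neither extra eating nor weight loss, there is no surplus to restrict and no loss for a fast to match. Her two groups are appropriate.

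**3. How should she analyze and report the result?**

She should use the ordinary comparison. First, she confirms that the reference genes are stable and that amplification efficiencies are close to 100%. Next, she averages technical replicates and calculates ΔCt for each mouse as target Ct minus mean reference Ct. She compares the groups' ΔCt values with Welch's t-test, counting each mouse once. She then subtracts the control mean from the deprived mean to obtain ΔΔCt, and reports the fold change, 2^(−ΔΔCt), with its confidence interval.

She can describe a difference as an effect of sleep deprivation by gentle handling, and should include the intake and weight records. As with any handling experiment, stress may contribute, and measuring corticosterone helps her assess it.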